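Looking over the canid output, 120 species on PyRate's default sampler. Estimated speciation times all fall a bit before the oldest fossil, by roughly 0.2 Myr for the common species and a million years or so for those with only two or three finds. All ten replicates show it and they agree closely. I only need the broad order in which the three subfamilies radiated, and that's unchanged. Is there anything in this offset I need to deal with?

No, that offset is what PyRate is supposed to produce. A species almost certainly existed before its oldest known fossil, and the model uses the preservation rate to estimate how long. Frequent finds leave little room for an unsampled early history, while two or three leave much more, so 0.2 Myr for common species and about a million years for rare ones is sensible.

Your ten replicates agree and the order of the radiations is unchanged, so combine the logs after removing burn-in from each and write it up. Give the times with their 95% credible intervals, and mention in the methods that they precede first appearances because they account for incomplete preservation.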